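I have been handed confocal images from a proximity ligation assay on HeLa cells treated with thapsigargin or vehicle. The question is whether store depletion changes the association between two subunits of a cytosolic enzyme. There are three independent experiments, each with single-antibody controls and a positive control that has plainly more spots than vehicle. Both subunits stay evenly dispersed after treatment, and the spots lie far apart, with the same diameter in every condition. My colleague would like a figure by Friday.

My first thought is to count spots per cell. Is there any reason that would mislead me?

It could if the treatment gathered the proteins into clusters, as store depletion does with STIM1 and Orai1. Spots can then enlarge without multiplying, and a flat count can hide a response. Labs get mixed results on that, for untested reasons, so I would have to compare count, area and intensity in my own controls before choosing a readout.

But these subunits stay dispersed, and their spots are sparse and constant in size. The drug is all the two cases share. The positive control also gives me the check I need, since it shows that number responds in this system. Counting is right.

I will outline cells without looking at the ligation channel, subtract background, and set one threshold per experiment from the single-antibody controls. Then I will count spots per cell, average by condition within each experiment, and plot thapsigargin against vehicle as three pairs of means.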